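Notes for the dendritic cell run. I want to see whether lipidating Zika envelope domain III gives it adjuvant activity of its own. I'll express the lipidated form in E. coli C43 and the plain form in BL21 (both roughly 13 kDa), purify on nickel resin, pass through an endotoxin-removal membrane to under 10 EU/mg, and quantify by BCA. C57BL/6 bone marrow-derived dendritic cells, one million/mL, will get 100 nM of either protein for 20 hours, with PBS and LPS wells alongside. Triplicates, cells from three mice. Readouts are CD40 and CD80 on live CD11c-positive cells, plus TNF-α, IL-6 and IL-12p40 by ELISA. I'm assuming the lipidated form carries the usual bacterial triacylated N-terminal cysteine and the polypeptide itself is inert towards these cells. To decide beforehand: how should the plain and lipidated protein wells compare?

If this run misled you despite good PBS and LPS wells, the likeliest culprit would be a bacterial contaminant that differs between preparations, particularly LPS clinging to the lipidated protein. However, 100 nM of a 13 kDa protein is 1.3 µg/mL, so your limit allows under 0.013 EU/mL, roughly 1 pg/mL of LPS. Strong activation would require something like a hundred times more. Lipid can mask endotoxin in the assay, but that much is unlikely if spike recovery is acceptable.

Host lipoproteins would also escape the endotoxin test. Traces could give the plain protein a little background, but in the lipidated wells they would be minor beside 100 nM of the intended lipoprotein. Triacylated cysteine is a TLR2/TLR1 agonist, these cells express that receptor, and your dose is within the usual active range, even allowing for modest BCA error.

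Expect the lipidated protein to raise CD40 and CD80 and clearly induce TNF-α, IL-6 and IL-12p40, while the plain protein stays at or near PBS. The response need not match LPS. Given your assumptions, that pattern would support lipidation conferring intrinsic dendritic cell-stimulating activity, with adjuvant benefit in animals left for an immunisation experiment.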